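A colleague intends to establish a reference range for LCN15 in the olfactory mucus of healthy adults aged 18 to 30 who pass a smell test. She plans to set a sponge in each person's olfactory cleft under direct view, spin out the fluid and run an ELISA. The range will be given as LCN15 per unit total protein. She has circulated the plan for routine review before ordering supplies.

The collection step should change. In this population, cleft sponge fluid has only about a tenth as much LCN15 per unit protein as a head-down saline lavage, even though the sponge is accurately placed and its fluid is far richer in protein. At a dilution that suits lavage, her samples could read below the bottom standard, leaving the lower end of the range undefined.

Each participant should kneel face down with the forehead on the floor and hold 1 mL of 37 °C saline in one nostril for 1 minute. She should catch the fluid when they rise, freeze it in liquid nitrogen and keep it at −80 °C. She can then assay it at 2.5 µg/mL total protein and divide LCN15 by that figure.

Low readings belong in the data, since healthy people vary widely. The range should be labelled with its collection method and age band, as values tend to be lower past 50. Extending it to older people would first call for a small comparison of both methods.

I recommend approval with lavage replacing the sponge.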